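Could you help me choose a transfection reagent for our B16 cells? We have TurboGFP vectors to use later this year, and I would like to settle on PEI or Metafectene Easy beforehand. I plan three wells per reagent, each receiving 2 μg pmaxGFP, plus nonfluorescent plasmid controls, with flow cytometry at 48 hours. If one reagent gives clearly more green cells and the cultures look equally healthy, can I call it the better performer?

Every test well receives the same plasmid, so your comparison is fair. Percent positive misleads when the samples carry different GFPs: in transiently transfected B16 cells, TurboGFP reads dimmer and gives fewer positives than the kit GFP even with the same delivery method. Here both groups make one protein from one backbone, and the reagent is what differs.

Run the experiment as planned. Gate on intact cells, set the threshold with your nonfluorescent controls, average the three wells in each group, and choose the reagent with the higher percent positive.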